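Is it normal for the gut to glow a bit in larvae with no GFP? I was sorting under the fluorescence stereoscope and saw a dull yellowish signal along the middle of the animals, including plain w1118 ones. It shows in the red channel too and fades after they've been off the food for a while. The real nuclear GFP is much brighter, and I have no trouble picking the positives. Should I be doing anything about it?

Yes, that's normal autofluorescence, mostly from yeast and other food in the gut. It has all the usual signs: it is dull and yellowish, appears in w1118, shows in both channels, and fades as the gut empties. Since you can pick the positives easily, there is nothing to fix, and you can carry on sorting as you are.

If you ever get a doubtful animal, flip to the red channel. GFP should essentially disappear, while the gut signal stays. Real nuclear GFP also forms distinct dots in the expected tissue, whereas food gives a diffuse streak along the gut.

It only becomes worth dealing with if you move to a faint reporter, want clean photographs, or need to measure fluorescence near the gut. In that case, I'd try these in order:

1. Rinse the larvae in water or PBS and view them on a clean dish or plain agar, since food stuck to the cuticle glows too.
2. Use a bandpass GFP emission filter if you have one, as it rejects much of the yellow light that a longpass filter lets through. For sorting, though, a longpass filter can be handy because you can see the difference between green and yellow.
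3. Leave the larvae on moist plain agar for an hour or two to clear some of the food. Skip this if you're studying growth, metabolism or autophagy, since even brief starvation can affect them.
4. For measurements, image w1118 larvae of the same age and diet at identical settings to establish the background, or dissect the tissue away from the gut.

For routine sorting, just avoid leaving them off food or drying under the lamp longer than you need to.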